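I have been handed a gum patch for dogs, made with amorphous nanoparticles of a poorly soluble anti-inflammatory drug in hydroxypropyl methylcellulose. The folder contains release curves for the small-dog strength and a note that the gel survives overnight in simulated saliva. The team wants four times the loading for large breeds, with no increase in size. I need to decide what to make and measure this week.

I must first measure release at the large-dog loading, with the existing strength as a control. I cannot even promise the old number of milligrams. If the particles dissolve faster than drug leaves this durable gel, drug could precipitate inside, and the bigger dog would receive less.

I will cast a hydroxypropyl starch version too, and time its disintegration. If release collapses, a matrix that breaks down sooner is my best prospect. Plasticizer changes and additives that improve the weak patch can wait.

My standards must cover just a few percent release, so I will calculate concentration as assayed payload per area × area × 0.02 ÷ volume and calibrate below it. I will plot both percentage and mass per area. If either flattens early, I will check solubility in the medium, assay the remnant and request X-ray diffraction.

Evidence for this effect is slim and may not transfer to our drug, so I will include an intermediate loading. Any replacement also needs content uniformity and storage crystallinity checks.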